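A stem cell biologist would assume that omitting the growth factor BMP4 gives a negative control for making germ-cell precursors. Yet some rhinoceros cells do best without their second dose, possibly because the first stage has already supplied enough.

A biochemist likewise expects a ligand to raise its binding protein's melting temperature. Sometimes nothing shifts until the protein is repeatedly dialysed, probably because it arrived carrying ligand from its host. In both cases, adding nothing may not mean having nothing.

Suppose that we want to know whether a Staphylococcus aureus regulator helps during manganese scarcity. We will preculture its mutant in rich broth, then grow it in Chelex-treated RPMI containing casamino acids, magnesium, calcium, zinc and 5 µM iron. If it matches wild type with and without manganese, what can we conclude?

Very little. The broth, like those earlier exposures, may send cells in already stocked. And here a second supply persists, which washing won't fix: iron. Just 1 µM can rescue a manganese-sensitive mutant, probably by substituting in enzymes. If ours behaves similarly, we would wrongly dismiss the regulator.

So preculture overnight with manganese, iron and zinc all omitted, and dilute 1:100 into the same base. Add each metal back separately at 1 µM, looking for a defect that manganese relieves, whether or not iron does too. Then test specificity independently: removing the manganese importers should worsen the defect, judged against the importer-deficient parent.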